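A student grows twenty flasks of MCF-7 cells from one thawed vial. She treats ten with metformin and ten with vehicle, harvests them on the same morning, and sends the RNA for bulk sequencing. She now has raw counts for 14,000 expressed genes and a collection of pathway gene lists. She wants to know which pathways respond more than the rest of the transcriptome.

**1. Do ten replicates per group make phenotype-permutation gene-set enrichment analysis (GSEA) safe?**

No. Sister flasks may have very low dispersion, in which case the signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2), grows with read count. A few abundant, changed genes can carry a whole pathway. Shuffled labels erase their extreme scores from the null distribution, so unremarkable pathways appear enriched.

**2. What should she examine before choosing a test?**

She should estimate dispersions from raw counts in edgeR, treating values near 0.01 or lower as a strong warning. She should then calculate SNR from median-of-ratios normalized counts and draw boxplots for bins of 1,000 genes ordered by mean count. Spread that keeps widening beyond a few tens of reads indicates bias.

**3. What should she run if it keeps widening?**

She should run preranked GSEA on all expressed genes, ordered by signed SNR, with gene-set permutation and the classic, unweighted statistic, which uses only ranks. Because correlated genes can inflate that test's significance, she should cross-check key pathways with camera.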